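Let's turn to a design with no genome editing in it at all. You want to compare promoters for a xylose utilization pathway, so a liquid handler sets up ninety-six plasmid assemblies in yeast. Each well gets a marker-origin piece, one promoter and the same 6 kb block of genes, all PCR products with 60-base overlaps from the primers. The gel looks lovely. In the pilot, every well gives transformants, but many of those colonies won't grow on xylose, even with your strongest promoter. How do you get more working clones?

Most of you would blame mutations and buy a still more accurate polymerase. But first ask whether the genes got into the plasmid. A long PCR product can come out with incomplete ends. Take sixty bases off six thousand and your gel looks just as lovely, yet the overlap is gone. Yeast can close the marker-origin piece without the block, and you get a colony regardless.

So ask the DNA whether its ends are there. Design primers about twenty bases long, matching the very outside of each overlap. Purify each fragment, dilute it, and try amplifying it again. Why not use the long primers already in your freezer? Because they carry the overlaps and would write them straight back on.

Put a tube without template next to it, and a correctly assembled plasmid if you own one. Does the plasmid give a band while the fragment gives none? Suspect the ends. Are both blank? Sort out your PCR. And if the fragment works, you know that some copies are intact, though not how many.

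Now here is the move that counts. For a fragment that fails, go back to the original template and change the enzyme. I would try PrimeSTAR GXL before padding primers or splitting the block. You may give up some accuracy, but a perfect sequence is worthless if it never enters the plasmid. Repeat the test, and once everything passes, have the robot deliver about fifty femtomoles of each piece per transformation.

Afterward, count correct clones as a share of those you examine. Expect some duds, and run PCR over all their junctions. If the two flanking one piece keep vanishing, remake that piece. Sequence whatever you will reuse.

I should add that this rests on little evidence, and the cause of the truncation is unsettled. Give a few wells the old preparation, and see for yourselves whether the change helps.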